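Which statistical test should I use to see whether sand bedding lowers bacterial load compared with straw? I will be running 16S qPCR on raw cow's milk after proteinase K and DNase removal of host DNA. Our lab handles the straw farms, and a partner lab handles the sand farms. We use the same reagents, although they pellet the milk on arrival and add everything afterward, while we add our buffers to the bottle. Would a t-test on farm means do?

**Best answer:** Yes, on log copies, but first have both labs add EDTA before centrifuging. Use 3 mL of 0.5 M EDTA (pH 8.0) plus 2 mL TE per 45 mL milk. Otherwise casein clots around the cells, and a brief EDTA treatment afterward is no substitute, however adequate the amount looks. Expect roughly three- to fourfold less signal from spinning first. If your bottle buffer contains EDTA, that alone could make sand look cleaner. Support for that size is limited, so try both orders on split milk before collecting.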